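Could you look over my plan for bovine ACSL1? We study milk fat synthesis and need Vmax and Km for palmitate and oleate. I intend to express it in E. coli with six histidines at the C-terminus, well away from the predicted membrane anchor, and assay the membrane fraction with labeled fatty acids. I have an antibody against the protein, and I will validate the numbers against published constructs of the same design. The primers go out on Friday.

Change the primers so that the C-terminus stays native. A short tag there can make human ACSL6 roughly tenfold less active than an N-terminally tagged version while its kinetics still look normal. Your published benchmarks could share that handicap.

1. Put the histidines and a short linker after the start codon. Keep the anchor, and end with a stop directly after the last ACSL1 residue.
2. In separate cultures, also express untagged ACSL1, empty vector and your original design. Findings differ between labs, and the bovine enzyme may respond differently, so check this directly.
3. Blot everything with your antibody, summing the bands near 70 and 140 kDa.
4. Vary each fatty acid with about 0.1 mM Triton X-100 and ATP optimized within 1–20 mM, consuming less than 20% of the substrate.
5. Fit Vmax and Km to (sample rate − empty-vector rate) / ACSL1 amount.

Apply the tagged parameters to mammary tissue only if they match the untagged ones. Otherwise, use the untagged set.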